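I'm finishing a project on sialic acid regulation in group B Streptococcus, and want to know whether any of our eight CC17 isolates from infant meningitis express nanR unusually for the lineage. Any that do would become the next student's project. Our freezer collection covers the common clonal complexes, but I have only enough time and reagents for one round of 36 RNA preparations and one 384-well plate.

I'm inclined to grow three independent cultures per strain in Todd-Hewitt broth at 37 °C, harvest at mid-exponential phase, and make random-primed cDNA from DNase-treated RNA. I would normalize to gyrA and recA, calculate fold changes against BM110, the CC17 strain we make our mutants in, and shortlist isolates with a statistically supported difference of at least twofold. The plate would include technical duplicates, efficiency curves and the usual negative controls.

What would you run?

Your assay should measure nanR well enough. Random primers also copy ribosomal RNA, but gene-specific qPCR tolerates that, and DNase with no-RT controls covers genomic carryover. The glucose in Todd-Hewitt may dampen sialic acid catabolism genes, which limits the conclusion to this condition, though matched harvests keep the comparison fair. Although recA responds to DNA damage, these cultures should be unstressed, and disagreement with gyrA would warn you.

BM110 is the weaker point. Besides setting the scale for fold changes, it becomes your entire definition of normal for CC17, and being convenient for mutagenesis doesn't make it typical. If its nanR expression were threefold below the lineage norm, ordinary isolates would make the shortlist while a truly low one would look unremarkable. I have no particular reason to think BM110 is odd, but replicating it cannot tell you, or show whether twofold differences are commonplace within CC17.

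Comparing the eight with their own median would catch a lone outlier, but could hide a shift shared by most of them. Strains from other clonal complexes would answer a different question. You need more CC17 backgrounds, and for a screen I think those are worth more than a third culture of each strain.

I would run eighteen strains with two independent cultures each: your eight, BM110, and nine unrelated CC17 isolates from the freezer, including carriage isolates if available. Three genes in technical duplicate take 216 wells, leaving room for curves and negative controls. Shortlist an isolate only if both cultures lie at least twofold from the median of the ten comparison strains and outside the range of their means. The next student will need to confirm any hit, but will be much less likely to spend a project chasing a peculiarity of BM110.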